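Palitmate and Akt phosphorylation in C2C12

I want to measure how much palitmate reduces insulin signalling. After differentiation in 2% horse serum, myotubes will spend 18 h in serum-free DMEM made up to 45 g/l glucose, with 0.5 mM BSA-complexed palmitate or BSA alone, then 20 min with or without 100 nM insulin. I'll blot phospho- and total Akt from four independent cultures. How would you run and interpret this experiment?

I start with what the myotubes sit in before any Akt is phosphorylated. Glucose at 45 g/l is 250 mM, ten times the concentration in ordinary high-glucose DMEM. The extra 225 mM takes the medium from roughly 330 to roughly 550 mOsm/kg. Ordinary 25 mM glucose still permits a clear insulin response, but this is severe osmotic stress lasting 18 hours without serum. I would expect shrinkage, stress kinase activation, blunted Akt phosphorylation and some detachment.

Following Akt onward, the protein in detached myotubes leaves with the washes, so my lysate represents stressed survivors and residual myoblasts. Dividing by total Akt cannot repair that. Nor does sharing the medium between groups cancel it, because the BSA control may have little insulin response left for palmitate to reduce.

The palmitate could also go astray by precipitating, or be held too tightly by excess albumin. That should be minor with a clear, warm complex at a fixed ratio of roughly 3:1 to 5:1, using fatty-acid-free BSA and matched vehicle.

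I suspect 45 is a slip for 4.5 g/l, and I would correct it before starting. If cultures really received 45 g/l, I would repeat them, since they would measure palitmate's effect during osmotic injury. Using 4.5 g/l, I would run all four conditions in each culture, check that the myotubes remain intact, give the 20 minute insulin pulse, and lyse cold with phosphatase inhibitors. I would calculate phospho-Ser473 over total Akt, subtract each basal value from its insulin-stimulated value, and express the palmitate increment as a percentage of the BSA increment. With the medium corrected, I expect a strong control response and a clear partial reduction with palmitate.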